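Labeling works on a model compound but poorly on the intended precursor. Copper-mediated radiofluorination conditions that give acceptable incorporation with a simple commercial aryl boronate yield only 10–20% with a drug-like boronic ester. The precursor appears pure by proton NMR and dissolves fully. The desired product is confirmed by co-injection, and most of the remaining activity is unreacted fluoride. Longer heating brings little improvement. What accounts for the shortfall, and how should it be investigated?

The likeliest cause is a functional group in the precursor that binds or consumes copper. Basic amines, unhindered nitrogen heterocycles and acidic NH or OH groups are common offenders. The lack of improvement with time suggests that either the copper or the precursor is being lost early.

The quickest test is to label the model alone and with one equivalent of your precursor added. Also examine the failing crude mixture by UV HPLC, then interpret the results as follows.

1. If the precursor suppresses model labeling, suspect copper inhibition. Repeat the spike with the boron-free parent or fluorinated standard. If that also inhibits, the scaffold is responsible. Try two to four times the copper, with added pyridine, and protect free NH or OH groups, for example with Boc on nitrogen.

2. If the precursor inhibits but its analogue does not, suspect an impurity. Proton NMR misses halide salts and palladium, and residual pinacol or diboron reagent is easily overlooked. Recrystallize or repurify, and check whether the material is an amine salt.

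3. If the model is unaffected and the precursor disappears, suspect protodeboronation or oxidation. Look for the parent arene and phenol by LC-MS. Reduce carbonate, dry the fluoride thoroughly and try 90 to 100 °C.

4. If the model is unaffected and the precursor survives, the site is probably hindered or electronically unfavorable. Increase the concentration, try 120 to 130 °C, or use the boronic acid.

A useful starting point is 10 µmol precursor and 15 to 20 µmol Cu(OTf)2(py)4 in 0.6 mL of 2:1 DMA and n-butanol, at 110 °C for 20 minutes under air. With [18F]TBAF, stir the copper and fluoride for 5 minutes at room temperature before adding the boronate. This can raise conversion, possibly by letting a copper fluoride complex form first, but is unlikely to overcome steric hindrance, so test with and without it. Split one fluoride batch across the comparisons.

Should these fail, consider the stannane, or label a simpler fragment and couple it afterward. For initial imaging, a reproducible 10 to 20% may already suffice, provided HPLC separates the product from the protodeboronated byproduct.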